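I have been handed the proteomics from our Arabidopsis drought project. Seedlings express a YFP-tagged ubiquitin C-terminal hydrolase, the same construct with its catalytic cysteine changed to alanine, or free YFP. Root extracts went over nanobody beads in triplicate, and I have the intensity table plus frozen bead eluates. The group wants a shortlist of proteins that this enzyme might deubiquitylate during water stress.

My first instinct is to sort by dead enzyme over live enzyme, since the dead one should hang on to its targets. But has anyone shown that this one does? The alanine version might fill up with free ubiquitin from the roots and have no room for a target. My best candidates would then sit at the bottom of that sort.

So I need the live enzyme to have its own search. I'll test it against YFP, test the mutant against YFP, and pool everything passing twofold at 5% FDR in either. Only afterwards will I add log2(mutant/wild type), corrected for bait recovery, as a descriptive column. I must also stop my missing-value filter from deleting proteins found in all three wild-type samples and no mutant samples. Those belong on the shortlist.

The plugging idea is an inference from human UCHL3, so I can't assume it holds in a plant. I'll probe the eluates for ubiquitin without running 8–17 kDa off the gel. If only the mutant carries heavy mono- or di-ubiquitin, wild-type-only binders go first into binding and cleavage tests.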